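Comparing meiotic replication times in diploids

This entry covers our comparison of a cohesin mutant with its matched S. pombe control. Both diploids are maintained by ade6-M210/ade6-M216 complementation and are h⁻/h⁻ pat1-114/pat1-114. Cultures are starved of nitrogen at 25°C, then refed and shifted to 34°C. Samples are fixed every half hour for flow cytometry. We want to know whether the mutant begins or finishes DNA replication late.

Bulk DNA profiles pool all cells, including any unable to begin meiosis. This matters when ordinary ade6-selected h⁺/h⁻ diploids are induced by starvation alone, because some express one mating type or mate. Those experiments call for nonswitching H1Δ17 parents and double antibiotic selection. Here, Pat1 inactivation bypasses mating-type control in cells that have no mating partners, so use the existing strains as usual.

1. Start from fresh Ade⁺ colonies grown at 25°C, because complementation maintains diploidy and the low temperature prevents early induction.
2. Confirm a predominantly 2C population before the shift, so that both strains start from G1.
3. Warm the flasks identically, since the shift sets time zero.
4. Treat fixed cells with RNase, stain the DNA and gate out clumps, because RNA and aggregates inflate the signal.
5. Compare departure from 2C and arrival at 4C across independent cultures, checking nuclear divisions by microscopy to confirm progression.
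6. Report the result as Pat1-induced meiosis, because this route can miss Mei3's separate contribution to S-phase entry.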